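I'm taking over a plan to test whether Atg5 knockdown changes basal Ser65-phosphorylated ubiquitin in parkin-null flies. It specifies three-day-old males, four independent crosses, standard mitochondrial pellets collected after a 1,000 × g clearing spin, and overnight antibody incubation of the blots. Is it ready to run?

The protocol assumes that my target follows the fraction we keep. Targets with atypical properties can leave during cleanup instead. I'm reminded of fluorinated pollutants captured on amine-coated particles, where a degreasing acetone rinse can take most of them along.

My mark is on enlarged, disrupted mitochondria, which probably don't sediment with healthy ones. Crude pellets largely miss the parkin-null accumulation, so both groups would read low and I might wrongly dismiss Atg5.

I'll switch to whole-animal detergent lysate before starting. Ten flies per cross will go directly into 180 µL of cold RIPA with protease and phosphatase inhibitors. I'll bead-beat, hold on ice for ten minutes, clear twice at 21,000 × g, and compare 30 µg lanes against a total-protein stain.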